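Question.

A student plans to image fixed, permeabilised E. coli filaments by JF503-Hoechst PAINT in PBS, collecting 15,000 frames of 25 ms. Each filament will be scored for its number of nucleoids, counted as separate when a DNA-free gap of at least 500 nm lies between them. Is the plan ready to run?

Model answer. The medium is a default, and a dye can be dimmer in one solution than another even when binding supplies its blinking, probably owing to its local environment. That applies here. This probe is brighter in Tris with cysteamine, with similar binding times, and localises to about 12 nm there, against 18 nm in PBS.

For the difference to matter, however, the answer must depend on detail of roughly that size. A 500 nm gap is more than 25 times either precision, and whole nucleoids are readily imaged in PBS. Sharper localisations would give the same count. The student should go ahead in PBS, merge consecutive localisations as usual, and score the filaments.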